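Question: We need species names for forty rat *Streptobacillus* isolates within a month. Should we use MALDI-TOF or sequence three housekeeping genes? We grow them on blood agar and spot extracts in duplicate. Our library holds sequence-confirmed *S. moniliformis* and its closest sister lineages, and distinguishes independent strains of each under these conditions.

Best answer: Naming things by resemblance to a reference goes wrong when an unexamined group shares the signature and gets counted as the familiar one. With a sparse library, a *Streptobacillus* of about 89% genome identity can score at least 2.0 as *S. moniliformis* even while distant relatives fail. It can pass both diagnostic PCRs too, so only the genus is secure. Reports vary between labs, which is why you should judge by a check on your own instrument.

That error needs the close relative to be missing or unresolved. Yours have their own entries and separate under your conditions, so you already have that check. Use MALDI-TOF with your normal threshold and report the species.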